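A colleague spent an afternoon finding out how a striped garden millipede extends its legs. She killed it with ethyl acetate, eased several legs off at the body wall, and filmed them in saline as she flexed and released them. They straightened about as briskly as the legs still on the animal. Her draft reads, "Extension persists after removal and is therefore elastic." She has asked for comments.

The preparation is sound, but the conclusion goes beyond it. Each leg still had its coxa, which in millipedes can be narrow enough to retain hemolymph without a clot or ligature. Her own flexing could have generated the pressure that straightened it.

For now, the sentence should read, "Extension is passive and independent of trunk pressure, with pressure inside the leg the likely cause." She can also replay the trials in order, since fading speed would hint at a leak.

The essential addition is to film a fresh leg before and after trimming off its coxa, using equal bends. She should then test a lone joint, with the segments on both sides cut open at mid-length. If trimming slows extension many times over and the lone joint stays folded, she can attribute the movement mainly, and provisionally, to locally generated pressure. If the joint stays brisk, elasticity is supported, and severing the ventral membrane while keeping the dorsal hinge will test where it resides.

Support for this interpretation is still sparse, and dissection damage could also slow a leg. Measuring torque over a range of angles and set pressures would check it.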